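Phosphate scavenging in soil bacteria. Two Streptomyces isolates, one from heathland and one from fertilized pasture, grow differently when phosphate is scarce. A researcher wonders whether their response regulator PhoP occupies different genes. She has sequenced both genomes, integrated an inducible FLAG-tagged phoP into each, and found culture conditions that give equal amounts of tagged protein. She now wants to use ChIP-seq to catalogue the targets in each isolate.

A ChIP-seq peak arises when protein occupies a site often enough for that DNA to be enriched above background. For many response regulators, occupancy depends on phosphorylation, which can vary about fivefold between identically grown strains. Low phosphorylation may weaken promoter binding while favoring sites elsewhere. Either isolate can therefore appear to lack targets despite equal protein.

1. Select a low inducer dose that restores regulation or yields clean peaks, and another about four times higher. Verify the rise in protein by Western blot.
2. Run Phos-tag gels on both isolates at both doses, including a heated control. Keep the other extracts cold and unboiled to preserve phospho-aspartate. Divide shifted signal by the sum of shifted and unshifted signal.
3. Multiply this fraction by abundance to anticipate which isolate needs more induction. The product is only a guide and should not be used to normalize reads.
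4. Perform replicated ChIP-seq on both isolates at both doses in parallel, with untagged and uninduced controls. This is the essential step, since a dose that reveals sites in one isolate may raise background in the other.
5. Use common thresholds, such as enrichment above four and an irreproducible discovery rate below 0.05. Call a site shared when each isolate passes at either dose, and also report the doses individually.
6. Compare enrichment at each site, treating promoters and other regions separately, and revisit absences with a relaxed cutoff. Never read peak totals as activity. Widespread weak peaks that grow with induction suggest a global activity difference, and opposite shifts in the two classes may also reflect phosphorylation. Try another dose if signal stays poor.
7. Consider phosphorylation even for sites missing at both doses, then look for absent genes or altered promoters.

Check targets against mutant transcriptomes, since high induction shows where binding is possible, while weak low-dose binding may be physiological.

The design rests on correlational evidence from one regulator, and laboratories report mixed results. Induction may only narrow the gap, and its recovery of sites favored by low phosphorylation is untested. Check PhoP's behavior by repeating ChIP-seq in a kinase-deficient mutant of the more phosphorylated isolate.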